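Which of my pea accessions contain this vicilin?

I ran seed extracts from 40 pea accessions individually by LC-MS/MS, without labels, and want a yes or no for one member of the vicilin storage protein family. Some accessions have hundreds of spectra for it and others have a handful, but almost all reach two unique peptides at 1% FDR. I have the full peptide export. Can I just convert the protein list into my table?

That could give you too many yeses. With families this similar, a sample missing the gene can still produce several unique matches, and FDR filtering does not prevent it. Reserving "no" for zero matches could leave you without any.

Go back to the export and retain peptides belonging to this vicilin alone. Mark every residue of the mature protein they reach in any accession. For each accession, work out what percentage of those marked residues it covers. Then average the counts for a fixed set of non-overlapping exclusive peptides spread along the protein, and plot the two numbers together.

If two clusters form, draw your boundaries between them. Say yes to consistently strong signal with almost full coverage, and probably no to sparse traces. Leave the others open, since strong but partial signal might be a divergent allele or truncation. For a continuous spread, just report abundance.

Background varies between labs, so include a known negative if possible. Make sure a ubiquitous, abundant vicilin does not drop alongside yours. This approach has had little validation, so check some calls by sequencing.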